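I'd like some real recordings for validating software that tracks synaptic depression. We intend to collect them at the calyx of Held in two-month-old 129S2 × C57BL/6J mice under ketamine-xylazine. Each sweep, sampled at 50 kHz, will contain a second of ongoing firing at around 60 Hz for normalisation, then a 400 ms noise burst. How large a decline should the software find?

Your normalisation window is exposed to the same thing as your test window, only less of it. A reference that is already stimulated leaves less room for change. Cell biologists meet this when platelet lysate in their medium activates interferon signalling in untreated wells, probably making test compounds seem weaker.

For you, the ongoing spikes are that medium, and have probably run the synapse down before the noise starts. These hybrids show hardly any further decline, so you could end up blaming software that works perfectly.

Collect the validation set from C57BL/6J mice aged 30–60 days, after checking auditory brainstem responses. Their neurons tick over at only 20–26 Hz. Tag every file with its spontaneous rate, and use cells below 20 Hz as your positive examples. With 80 dB SPL bursts, the EPSP's maximum rate of rise should be down about 40% over the final 50 ms.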